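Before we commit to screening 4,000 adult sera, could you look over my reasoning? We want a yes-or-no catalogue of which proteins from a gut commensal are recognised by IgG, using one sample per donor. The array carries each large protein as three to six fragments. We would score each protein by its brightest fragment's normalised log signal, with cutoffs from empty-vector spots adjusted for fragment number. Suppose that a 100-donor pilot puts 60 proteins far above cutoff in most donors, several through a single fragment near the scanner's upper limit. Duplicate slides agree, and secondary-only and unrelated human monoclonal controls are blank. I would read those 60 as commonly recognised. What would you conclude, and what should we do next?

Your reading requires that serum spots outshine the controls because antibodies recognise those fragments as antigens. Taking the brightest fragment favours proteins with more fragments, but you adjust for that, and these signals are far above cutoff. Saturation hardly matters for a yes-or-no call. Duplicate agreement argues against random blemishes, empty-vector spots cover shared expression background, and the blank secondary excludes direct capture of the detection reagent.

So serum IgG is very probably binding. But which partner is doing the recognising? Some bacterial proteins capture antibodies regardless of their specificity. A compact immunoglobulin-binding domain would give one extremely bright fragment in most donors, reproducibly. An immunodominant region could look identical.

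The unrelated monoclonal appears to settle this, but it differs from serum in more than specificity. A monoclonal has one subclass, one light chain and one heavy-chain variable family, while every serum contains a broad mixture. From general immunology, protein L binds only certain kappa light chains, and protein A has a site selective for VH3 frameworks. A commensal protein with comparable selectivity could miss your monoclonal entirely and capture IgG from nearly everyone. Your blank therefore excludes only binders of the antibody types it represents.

How much does that gap matter here? The blank monoclonal controls already argue against generally sticky fragments and broad IgG capture, which are the explanations that could affect many spots at once. What remains is a specialised binder whose preference happens to miss those controls. That is conceivable for an odd entry, but it is no plausible account of 60 proteins, and nothing in the pilot singles it out. One very bright fragment is just what an ordinary dominant epitope gives, and widespread IgG is unsurprising against an organism that adults may have carried for years. Since the array records every fragment anyway, an individual entry could be reinterpreted later without rerunning any sera, so I see no reason to delay.

The scoring also suits your question. Recognition of any part of a protein counts as a yes, and averaging in silent fragments would only dilute real positives. A fragment near the scanner's limit could conceal differences in strength or changes over time, but you are making one yes-or-no call from one sample per donor.

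I would conclude, with good confidence, that the 60 proteins are commonly recognised as displayed on your array. Go ahead with the 4,000 sera, using brightest-fragment scoring and your existing cutoffs and controls.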